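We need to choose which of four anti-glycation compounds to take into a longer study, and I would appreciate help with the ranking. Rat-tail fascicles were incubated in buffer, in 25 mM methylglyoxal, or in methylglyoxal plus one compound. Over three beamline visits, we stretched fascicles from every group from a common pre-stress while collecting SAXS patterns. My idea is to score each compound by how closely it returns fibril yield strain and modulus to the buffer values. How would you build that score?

Each fibril strain comes from two readings of the scattering peaks, one giving the period at pre-stress, D₀, and one giving the period under further load. Methylglyoxal at your dose can lower the first by 1–2 nm, and native fibrils only gain a little over 2 nm before yield. Your score could therefore mostly rank prevention of shortening, while you read it as a change in where fibrils yield. Separate those effects before choosing.

1. Compare D₀ across all groups. If the shifts are negligible against buffer extension to yield, your proposed score is adequate.

2. Otherwise, draw every fascicle's stress curve against absolute D. Neither using D − D₀ nor normalising everything to the buffer baseline gives a suitable replacement strain.

3. Extract D at tissue yield, defined by a 0.2% strain offset. Examine those peaks, and fit two Gaussians if loaded and relaxing populations have separated.

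4. For each group minus buffer, estimate the terms of Δextension = ΔD_yield − ΔD₀ with confidence intervals. Keep percentage strain as supporting information.

5. Assuming the matrix bears negligible load, divide tissue stress by the fibril area fraction, about 0.74 for rat tail. Smooth this fibril stress against D and take the maximum slope, in MPa/nm. Modulus is that slope times D₀, so it carries a small baseline effect.

6. Put experimental batch in every statistical model, since stresses can vary by around a third between batches.

Rank mechanical protection by how near stiffness and absolute yield period come to buffer values, using whichever of them methylglyoxal alone clearly changes. Show preservation of D₀ as a separate benefit, and treat compounds you cannot distinguish as tied.

Evidence for the shortening comes from small groups at doses far above physiological levels, so measure D₀ again if the longer study uses aged or diabetic tissue.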